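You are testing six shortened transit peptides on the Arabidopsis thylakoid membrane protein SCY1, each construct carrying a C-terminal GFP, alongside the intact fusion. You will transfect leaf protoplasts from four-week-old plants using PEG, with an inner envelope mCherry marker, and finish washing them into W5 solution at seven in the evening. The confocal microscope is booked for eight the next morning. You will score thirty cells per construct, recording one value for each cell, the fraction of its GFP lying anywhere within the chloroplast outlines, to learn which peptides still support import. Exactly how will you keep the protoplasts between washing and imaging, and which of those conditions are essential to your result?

The cells have thirteen hours in which to stay healthy, make the fusion protein and import it. That is a normal interval for transient expression, so the useful exercise is to ask which overnight conditions could change the number you record.

Protoplasts have no walls, so they depend on the solution to prevent bursting. W5 provides that support, as long as evaporation does not concentrate it. They also settle and need oxygen, which is why a shallow layer is better than a pellet in a tube. Temperature matters because refrigeration would slow both expression and import, while heat would stress the cells. Either could make a working peptide look poor.

Light deserves a thought, since SCY1 is a thylakoid protein and illumination affects the energy available at that membrane. However, import across the envelope uses ATP that cells can supply in darkness, and your score counts GFP anywhere within the chloroplast outline. Protein in the stroma, envelope or thylakoids counts equally, so a change in sorting among them would leave the value alone. For the same reason, the score cannot strictly separate surface binding from import, but no storage condition would alter that.

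Long expression can overload import and leave GFP in the cytosol, but thirteen hours is modest, and the intact fusion shows what success looks like under the same conditions. Added sugar and antibiotics are unnecessary for one night, and scoring a fraction already allows for much of the variation in brightness.

Keep all samples together in W5, about 1 mL per well of a lidded, BSA-coated six-well plate, unshaken at 22–23 °C in the dark until eight. Resuspend gently before imaging. The essentials are osmotic support, a shallow layer and steady room temperature. Darkness is simply a convenience, and I am confident that this ordinary overnight incubation suits your measurement.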